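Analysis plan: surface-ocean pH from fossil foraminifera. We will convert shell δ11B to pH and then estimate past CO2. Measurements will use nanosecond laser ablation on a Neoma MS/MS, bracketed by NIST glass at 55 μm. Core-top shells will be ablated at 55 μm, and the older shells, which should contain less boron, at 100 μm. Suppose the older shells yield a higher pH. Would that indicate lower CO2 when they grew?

That result would not establish lower CO2. With this instrumentation, carbonate δ11B rises when the sample beam is wider than the glass beam. Only the older shells would carry that error, which inflates pH and lowers inferred CO2. We will therefore revise the design so that all shells and glass share an 80 μm beam and identical laser settings. A carbonate standard will be run alongside them and compared with its accepted δ11B. We will calculate pH only from matched-beam sessions in which that standard agrees within uncertainty.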